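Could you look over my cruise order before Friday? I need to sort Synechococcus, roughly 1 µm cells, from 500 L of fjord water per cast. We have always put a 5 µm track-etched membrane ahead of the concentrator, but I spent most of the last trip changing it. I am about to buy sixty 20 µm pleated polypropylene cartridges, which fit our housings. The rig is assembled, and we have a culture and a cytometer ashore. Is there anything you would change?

Your new filter is made of fibres, whereas the old one had discrete holes. Fibrous media rated at 20 µm can cost you a third or more of these cells, despite the pleats. Hold the order and try the 35 µm version, which may well equal your membrane. Few products have been checked, so run diluted culture through your full rig at cruise flow, in replicate, with each filter. Multiply cytometer concentrations by volumes, and divide output by input. Buy sixty once the cartridge's recovery matches the membrane's, moving coarser if it clearly lags.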